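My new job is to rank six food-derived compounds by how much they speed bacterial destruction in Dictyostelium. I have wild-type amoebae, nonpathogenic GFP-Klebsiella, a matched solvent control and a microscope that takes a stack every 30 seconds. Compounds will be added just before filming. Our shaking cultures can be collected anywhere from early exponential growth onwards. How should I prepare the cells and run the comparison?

A ranking of improvements depends on how far the untreated sample sits from the best measurable performance. If that gap is tiny, strong and weak treatments crowd together, and their order is mostly noise.

My habit would be to take young cultures, at around 7 × 10⁵/mL. But those dispose of Klebsiella in 3–5 minutes unaided. With only six to ten frames to shorten, I could call all six compounds inactive and throw away the best one.

So the untreated cells must be slowed before I look for acceleration. As an empirical matter, with no known mechanism, growth to 2–5 × 10⁶/mL can give a half-life near 17 minutes while uptake looks normal.

First I will film solvent controls harvested at 0.7, 2, 3.5 and 5 × 10⁶/mL. I will settle on the lowest density at which median survival is 15–20 minutes and the amoebae still crawl and feed properly. Each day, I will split one such culture among all treatments, so that density cannot differ between them. I will check that phagocytosis stays comparable, and rank the compounds against that day's slow control.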